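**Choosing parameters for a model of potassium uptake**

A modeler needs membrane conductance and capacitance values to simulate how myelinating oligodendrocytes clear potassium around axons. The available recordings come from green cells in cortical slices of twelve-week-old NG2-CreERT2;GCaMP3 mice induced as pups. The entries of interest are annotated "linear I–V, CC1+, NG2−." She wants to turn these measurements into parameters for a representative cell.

Establish the cells' stage before averaging anything. Native GCaMP3 signal wanes during maturation, so visible cells with these annotations are usually still differentiating, even in adults. Their averages would probably describe a cell without sheaths. Label the entries putatively premyelinating. The tendency is not well quantified, so stain any surviving biocytin fills for myelin basic protein, and accept cells whose processes continue into positive sheaths in thin optical sections. Expect few or none to qualify. If too few do, take parameters from confirmed myelinating cells targeted with a reporter that stays bright.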